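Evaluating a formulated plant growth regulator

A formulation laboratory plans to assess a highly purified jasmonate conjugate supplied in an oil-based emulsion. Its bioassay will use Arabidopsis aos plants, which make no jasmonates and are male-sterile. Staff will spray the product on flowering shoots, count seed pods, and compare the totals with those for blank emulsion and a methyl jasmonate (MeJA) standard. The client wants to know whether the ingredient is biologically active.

A negative bioassay is informative only if a known active substance of the same kind would have scored positive. For a jasmonate conjugate, that substance is jasmonoyl-isoleucine (JA-Ile), the active hormone. MeJA cannot fill the role: it reliably makes aos fertile, while sprayed homemade JA-Ile leaves the plants essentially podless. Whether highly purified JA-Ile or other formulations share this failure is not established, so the laboratory must check its own system.

Begin by preparing JA-Ile in the product's emulsion at the ingredient's concentration. Apply the two by the same route and on the same timetable, starting with the first run. Everything else in the interpretation rests on this pairing.

Next, confirm that the plants can recover fertility by spraying a further set with 440 µM MeJA in 0.1% Tween-20 every day for two weeks. Isolate this set so that its vapor cannot reach the others.

At scoring, examine the two standards first. Reproducible pod formation with JA-Ile shows that the assay detects an active conjugate. Pods with MeJA alone mean that a failure of the product cannot be read.

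Do not accept residue analysis of flowers as an alternative. Essentially sterile plants carry sprayed conjugates and their metabolites in their flowers, and a pooled extract gives no account of where or when the material arrived.

Will these steps guarantee an answer for the client? They will dependably show whether a negative means anything, but they will not make a failing assay work. Higher doses and dipping should not be counted on. In the triple mutant aos gh3.10 jar1, which responds only weakly even to MeJA, conjugates fail at 1 mM by both spray and dip. Applying potency-verified JA-Ile inside buds is an unproven option, worth trying on a few plants with pod formation as the check.

The laboratory should therefore issue a negative finding for the tested conditions only when matched JA-Ile rescues reproducibly, and mark every other negative inconclusive.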